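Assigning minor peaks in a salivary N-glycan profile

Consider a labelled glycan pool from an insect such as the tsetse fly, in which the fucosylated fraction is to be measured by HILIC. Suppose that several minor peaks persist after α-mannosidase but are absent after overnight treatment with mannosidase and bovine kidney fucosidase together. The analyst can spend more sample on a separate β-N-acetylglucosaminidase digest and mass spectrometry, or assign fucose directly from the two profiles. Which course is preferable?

The additional measurements are worth the sample. Terminal GlcNAc shields its arm from mannosidase, so a glycan needs no fucose to persist in the first digest. In tsetse saliva, minor glycans of this kind nevertheless disappear in the combined digest, and direct assignment overcounts fucosylation. The likely explanation is a trace of glucosaminidase in the fucosidase. The effect is known with the Sigma-Aldrich preparation, and other samples, lots and incubation times need their own check.

Two questions must be answered for each peak. The first is whether it ends in GlcNAc. An aliquot is incubated for 16 hours at 37°C with only Streptococcus pneumoniae β-N-acetylglucosaminidase, in 10 μL of 50 mM sodium acetate. Loss of the peak relative to an undigested control shows that it does.

The second, decisive question is whether it contains fucose, since the two features can coexist. Mass spectrometry of undigested material supplies the composition, in which fucose accounts for 146 Da and GlcNAc for 203 Da. Admit a peak to the fucosylated fraction only when that composition includes fucose.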